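A few days after a gene is deleted in mouse sperm precursors, its protein can be gone. If the cells need that protein they soon die, and a testis collected later contains mainly cells that escaped. The deletion seems hardly to have worked.

Now inject tiny fibrin clots into the artery feeding a rat's brain. They lodge and block vessels, yet by tomorrow they can all have disappeared, by a route nobody has settled. In both experiments, the tissue keeps changing while the investigator waits.

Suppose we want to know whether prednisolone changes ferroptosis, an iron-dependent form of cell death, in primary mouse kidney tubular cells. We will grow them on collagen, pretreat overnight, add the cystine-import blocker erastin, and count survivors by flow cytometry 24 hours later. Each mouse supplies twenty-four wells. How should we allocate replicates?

Before counting wells, notice that one moment is standing in for a whole process. Whatever develops later can erase an early difference, and replication won't bring it back. Erastin starts our clock, as the deletion and the injection did. What we could lose is an early excess of deaths with steroid, concealed once the controls catch up. We might report, very precisely, no effect or pure protection.

For the testis and the clots, collecting sooner helps. Here that could mislead us too. In a human tubular line, dexamethasone gives more erastin-induced death at 16 hours but less at 24. It lowers the antioxidant glutathione, but its receptor also induces the iron store ferritin, and the fall in available iron probably wins out. For our mouse cells, such a reversal is a suspicion to test.

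So treat each mouse as a replicate, and spread its wells from the onset of death to extensive control death, trying 12, 16, 20 and 24 hours first. At each time, divide the viable fraction with steroid and erastin by that with vehicle and erastin. Claim reversal only with a treatment-by-time interaction and ratios on opposite sides of one. Reserve wells for glutathione, ferritin and labile iron, both early and late.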